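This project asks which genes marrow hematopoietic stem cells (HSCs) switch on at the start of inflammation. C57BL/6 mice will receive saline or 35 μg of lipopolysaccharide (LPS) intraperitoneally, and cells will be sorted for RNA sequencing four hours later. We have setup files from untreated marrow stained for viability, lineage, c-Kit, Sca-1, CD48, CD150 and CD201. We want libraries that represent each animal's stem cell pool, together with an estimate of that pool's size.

**1. Keep CD201 out of the sort decision.** In both arms, we will collect live singlets that are Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺, using the same boundaries. This population holds its size four hours after LPS, while its CD201 transcript and surface protein fall sharply. Requiring CD201, whether for extra purity or in place of Sca-1, would send responding cells to waste. The libraries would represent only the cells that stayed positive, and the poor yield would resemble depletion.

**2. Measure pool size.** We will add beads to a separate stained aliquot and calculate HSCs per bone as (HSC events ÷ bead events) × beads added ÷ fraction of that bone's marrow in the aliquot.

**3. Record CD201 as a response.** A fluorescence-minus-one control will define positivity. For each mouse, we will tabulate the percentage of HSCs that are positive, their CD201 intensity, and the positive and negative counts. A shift toward negative cells within a steady total will be interpreted as a phenotype change.

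**4. Check for progenitor entry.** We will overlay Sca-1 and c-Kit intensities between arms. If they shift and the total changes, we will recount with and without the Sca-1 requirement before interpreting expression differences.

**5. Compare expression.** Each mouse will be one replicate. Reduced Procr, which encodes CD201, is expected and will not disqualify a library. Nor will CD201⁻ cells be presumed contaminants. In unchallenged mice they engraft less well and favor myeloid output, but they can produce multiple lineages and regenerate both subsets.

**6. Limit the conclusions.** Support for this gate's stability is narrow, covering this strain, dose and early harvest. Later harvests or other stimuli, especially interferon inducers, will need a pilot time course because Sca-1 induction can admit progenitors. A 24-hour pilot arm will test CD201 recovery. Counts will be described as phenotypic unless supported by transplantation.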